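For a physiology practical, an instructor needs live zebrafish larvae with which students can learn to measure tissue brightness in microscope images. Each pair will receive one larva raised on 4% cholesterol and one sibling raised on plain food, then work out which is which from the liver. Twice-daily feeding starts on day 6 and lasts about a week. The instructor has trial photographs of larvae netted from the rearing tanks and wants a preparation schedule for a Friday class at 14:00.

The usual preparation is to keep feeding until class, but that could leave about a third of the pairs looking at two clear livers. A better schedule can be worked out from how the contrast arises.

First, students see darkness because fat droplets scatter transmitted light. The exercise succeeds only if the cholesterol-fed larva is visibly opaque and its sibling is clear.

Second, provided the controls are clear, the expected number of successful pairs is N × f, where N is the number of pairs and f is the opaque fraction among cholesterol-fed larvae. The task is to bring f close to one.

Third, f depends strongly on time since feeding. A single day without food raises it only slightly, while two days make nearly all responders dark. Why this happens is unsettled. Doubling dietary cholesterol still leaves many fed larvae clear, so the schedule needs a fast of about 48 hours.

Fourth, count backward. With Friday as day 15, serve the final meal at noon on Wednesday, day 13. Move both groups into clean, food-free water at 14:00, and give nothing on Thursday or Friday. Anesthetize the larvae for imaging in class.

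Fifth, pixel brightness reflects the microscope as well as the tissue. Have students lock illumination, exposure and white balance, then divide the liver's mean gray value by that of adjacent muscle. The lower ratio should identify the cholesterol-fed larva.

Sixth, the reasoning assumed clear controls, yet prolonged starvation can itself produce fatty liver. Inspect the fasted siblings and confirm lipid in spare dark larvae with Oil Red O. Waiting beyond 48 hours has no established benefit.

Finally, rehearse with your own strain, because the timing is based on sparse evidence. Photograph larvae in individual wells at 0, 24 and 48 hours and adopt the interval that best distinguishes the diets. Students should label their finding fasting-associated steatosis and give that interval.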